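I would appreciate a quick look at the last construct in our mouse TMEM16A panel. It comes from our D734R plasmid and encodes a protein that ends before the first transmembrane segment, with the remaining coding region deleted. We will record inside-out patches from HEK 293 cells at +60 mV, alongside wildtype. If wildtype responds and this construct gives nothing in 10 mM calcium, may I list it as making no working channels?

You may. Silence in high calcium is deceptive when a complete channel sits in the membrane with its calcium activation impaired. Full-length D734R is such a case: it stays closed in 10 mM calcium but opens in millimolar cadmium, so it needs a cadmium application before anyone judges it.

Your protein stops before it ever crosses the membrane. It has no pore, and it doesn't even include residue 734, so the identity of the parent plasmid is irrelevant. Whether the fragment is stable or quickly degraded, there is nothing for any activating ion to open, and a cadmium solution would serve no purpose.

Run the ordinary protocol. Take a calcium-free baseline at +60 mV, apply high calcium to the cytoplasmic face, and wash. Use the wildtype patches to show that the solutions and perfusion work, and untransfected patches to define the background. When the truncated construct matches that background, list it as forming no working channels.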